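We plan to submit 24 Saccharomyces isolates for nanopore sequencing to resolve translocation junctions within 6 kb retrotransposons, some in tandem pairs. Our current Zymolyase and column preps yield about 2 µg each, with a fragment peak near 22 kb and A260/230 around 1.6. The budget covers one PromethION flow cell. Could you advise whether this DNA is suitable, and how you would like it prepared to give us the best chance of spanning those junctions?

Your DNA is long enough, but it needs cleaning first. Reads of 8 to 10 kb will span one element with unique sequence on both sides, while tandem pairs need about 15 to 20 kb. An A260/230 of 1.6 suggests guanidine or polysaccharide carryover, which can reduce yield.

Clean each prep with 0.45 volumes of AMPure XP beads, wash twice with 80% ethanol, and elute in 10 mM Tris, pH 8, for 15 minutes at 37 °C. Use wide-bore tips, and avoid vortexing or overdrying. Submit at least 1 µg, unsheared, at 40 ng/µL or more by Qubit, with A260/280 near 1.8 and A260/230 of 2.0 to 2.2.

Try two preps first and check recovery and size. If much of the DNA is below 10 kb, use Short Read Eliminator XS, since the standard 25 kb version would discard too much. Re-extract any that stay dirty or fall below a 15 kb peak, using spheroplasts and a gravity-flow Genomic-tip.

Request native ligation barcoding with Long Fragment Buffer, because rapid kits fragment the DNA. Even a modest 50 Gb run averages about 170× per isolate, so one flow cell is ample. Include the parent among the 24 if possible, as its retrotransposon positions will differ from the reference.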